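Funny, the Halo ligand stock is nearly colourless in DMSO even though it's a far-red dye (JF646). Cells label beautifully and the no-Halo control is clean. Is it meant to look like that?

Yes, that's normal. JF646 switches between a closed, colourless lactone and an open, coloured, fluorescent form, and in DMSO it sits almost entirely in the closed one. Binding to HaloTag shifts it strongly towards the open form. That is also part of why it enters cells so readily and why your no-Halo control is clean, as the free dye stays mostly dark.

The one catch is that you can't check the concentration by measuring absorbance in DMSO or ordinary buffer, because you'll badly underestimate it. If you ever need to, dilute a little into ethanol with 0.1% trifluoroacetic acid to open the dye, and use the supplier's extinction coefficient for that solvent.

Your cells show that the stock is working, so carry on, keeping it in small aliquots at -20 °C, dry and dark.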